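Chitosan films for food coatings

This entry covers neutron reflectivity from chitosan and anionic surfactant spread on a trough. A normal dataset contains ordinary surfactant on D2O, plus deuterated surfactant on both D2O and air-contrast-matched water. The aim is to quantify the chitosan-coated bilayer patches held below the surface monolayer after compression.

1. Give every contrast its own patch and coating fractions, simulating and fitting down to zero for both. Isotopes may alter coverage, so two matching contrasts cannot vouch for another.
2. Share thicknesses and monolayer parameters, including bound chitosan, so that they cannot absorb coverage differences.
3. Revert to full sharing unless separation clearly fits better, because the effect is not established for chitosan.
4. Record zero as "no extended structures resolved", since deuterated bilayers barely show in D2O.
5. Repeat films and run ellipsometry on each composition, because preparation differences can mimic isotope effects.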